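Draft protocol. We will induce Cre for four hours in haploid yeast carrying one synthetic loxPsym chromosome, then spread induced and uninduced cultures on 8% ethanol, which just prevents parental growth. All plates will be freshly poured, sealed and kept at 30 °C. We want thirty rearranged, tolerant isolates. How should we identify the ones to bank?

Comments. Evaporation is the usual worry with ethanol, but fresh, sealed plates take care of that.

My concern is that a damaging treatment is followed by growth, which rewards any cell that avoided the damage. Nor does growth under selection establish genotype: some bacterial cultures grow in kanamycin while most cells apparently lack the resistance plasmid, possibly because killing is slow. Here recombination kills or slows many cells, probably favouring those that Cre missed, so you could overestimate your rearranged isolates two- to fourfold.

A blank uninduced plate will not show that the induced colonies are rearranged. Unrearranged ones also appear only after induction, for unknown reasons. Please add these steps.

1. Install a URA3/LEU2 cassette between oppositely oriented wild-type loxP sites, so that Cre switches cells heritably from Ura+ to Leu+.
2. Select on ethanol plates lacking leucine.
3. Genotype random isolates by PCR across loxPsym sites, and sequence some negatives to estimate the rearranged fraction.
4. Bank confirmed isolates as rearranged, and label untested ones as candidates.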